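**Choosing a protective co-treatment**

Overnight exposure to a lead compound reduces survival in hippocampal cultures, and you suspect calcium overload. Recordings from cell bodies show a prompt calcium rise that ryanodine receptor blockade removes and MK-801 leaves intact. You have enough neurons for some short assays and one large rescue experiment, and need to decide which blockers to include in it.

**Risk:** Dropping MK-801 now could discard a useful treatment. Store-rich cell bodies can conceal substantial NMDA receptor influx, probably occurring in dendrites.

**Check:** Cross vehicle and several compound concentrations with no blocker, 0.5 µM MK-801, store blockade (200 µM ryanodine plus 2.5 µM bastadin 12), and both. Verify that MK-801 blocks a glutamate response.

Measure background-subtracted ΔF/F₀ separately in somata, neurites, and the whole cellular area at roughly one and five minutes. Each region must respond to NMDA.

Neurite imaging is not a validated influx assay, so also apply ⁴⁵Ca with the compound for ten minutes. Rinse in ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count. Because blockers shift basal uptake, express block as 1 − (compound with blocker − blocker alone)/(compound − vehicle).

**Action:** If MK-801 reduces evoked uptake, include it in the rescue experiment, both alone and with store blockade. If neither uptake nor neurite signals are sensitive to it, prioritize stores. Only the survival experiment can show which source matters for injury.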